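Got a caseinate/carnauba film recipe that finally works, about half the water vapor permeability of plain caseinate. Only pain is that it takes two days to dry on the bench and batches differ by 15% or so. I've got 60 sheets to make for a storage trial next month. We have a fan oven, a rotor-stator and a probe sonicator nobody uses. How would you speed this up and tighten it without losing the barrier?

I'd use the fan oven at about 35 °C and standardize the emulsion and the mass poured. Pilot it first, because slow drying may be letting wax rise into a layer that provides some of your barrier.

1. Keep the recipe unchanged. Emulsify at 90 to 95 °C, covered, with the rotor-stator head preheated so the carnauba doesn't freeze on it. Start at about 13,000 rpm for 3 minutes, with a fixed batch volume.
2. Cool every batch the same way, degas, and stir gently before pouring.
3. Cast by weight onto leveled plates, since uneven thickness is a common source of scatter.
4. Dry to constant weight with the vent open and the direct draft baffled. Expect roughly overnight.
5. Condition for 48 hours at about 53% RH, over saturated magnesium nitrate.

Compare permeability and thickness for three batches, each split between oven and bench. If the oven films are worse, give them a few hours on the bench first, or drop to 30 °C. If drying is still slow, use a quarter less water and pour the same solids per plate.

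Try the sonicator only if you see wax specks or batches still vary, since finer droplets can shift the barrier either way.

Make about 70 sheets to allow for rejects, and spread each batch across all storage treatments.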